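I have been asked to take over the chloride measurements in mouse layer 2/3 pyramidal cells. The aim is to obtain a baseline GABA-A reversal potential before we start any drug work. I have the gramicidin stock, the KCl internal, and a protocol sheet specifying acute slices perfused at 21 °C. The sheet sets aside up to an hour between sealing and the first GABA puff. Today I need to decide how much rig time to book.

Is that hour justified? It would be wasteful in a living mouse's cortex with warm, freshly mixed gramicidin at 80 μg/mL, where patches that miss 100 MΩ at 10 minutes reportedly never come good. My cells, however, sit in a bath at 21 °C. That short deadline belongs to tissue near body temperature, and imposing it on cool slices could throw away cells that are opening normally. I will book full days, allow the customary 30–60 minutes per seal, and puff GABA when series resistance is low and steady.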